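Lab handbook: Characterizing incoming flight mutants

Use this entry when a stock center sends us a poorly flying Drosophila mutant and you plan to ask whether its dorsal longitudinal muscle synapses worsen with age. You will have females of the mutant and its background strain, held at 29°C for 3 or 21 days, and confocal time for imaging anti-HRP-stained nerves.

1. Co-stain for Synapsin, using at least four flies per group. In several flight-impaired mutants, aging females keep or gain nerve length while losing synaptic markers.
2. Working blind, trace nerves and identify boutons (terminal swellings) by anti-HRP alone, so marker-negative ones count.
3. Compare changes in length and percent Synapsin-positive boutons against background, because controls change too.
4. Test flight, which markers need not track.
5. Let the results choose, since your line might shorten. If both measures fall beyond background, length is usable. If only Synapsin does, score markers and add postsynaptic dPak.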